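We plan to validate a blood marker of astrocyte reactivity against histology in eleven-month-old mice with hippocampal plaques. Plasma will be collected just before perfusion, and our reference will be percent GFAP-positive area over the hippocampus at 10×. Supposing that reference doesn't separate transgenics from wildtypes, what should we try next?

Your reference folds different cell populations into one score, and when populations shift in contrary directions, one can mask the other. Newly tear-deficient rats, for example, can blink less during corneal pressure but more on release, so counting all blinks hides the deficit.

In your sections, gains around plaques could be offset by GFAP loss between them. You might then dismiss an accurate blood marker for disagreeing with histology.

Hippocampal coverage can even come out below wildtype with focal astrogliosis plainly present. Not every lab sees this, so check by reanalysing your thresholded masks. Keep only particles above a cutoff, starting at 1400 µm² and fixing it on pilot overlays. Tabulate this clustered coverage alongside total coverage by subregion. Higher clustered values with flat or lower totals would suggest focal astrogliosis, so compare your marker with both.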